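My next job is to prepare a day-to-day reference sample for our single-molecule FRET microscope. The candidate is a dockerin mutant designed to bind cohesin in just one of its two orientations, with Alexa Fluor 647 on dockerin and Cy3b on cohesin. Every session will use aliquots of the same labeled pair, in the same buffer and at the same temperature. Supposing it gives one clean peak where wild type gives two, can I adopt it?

What does this sample have to do? If anyone meant to use the mutant without dye, I would need more evidence, since a label can suppress an orientation that the mutation leaves available. I would then compare labeled and unlabeled mutant by one readout that needs no fluorescence.

But these aliquots will always have the same labels, partner and buffer. The labeled population is exactly the one I care about, however its single peak comes about. I'll record the peak's position and width, freeze the aliquots, and adopt it as our reference.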